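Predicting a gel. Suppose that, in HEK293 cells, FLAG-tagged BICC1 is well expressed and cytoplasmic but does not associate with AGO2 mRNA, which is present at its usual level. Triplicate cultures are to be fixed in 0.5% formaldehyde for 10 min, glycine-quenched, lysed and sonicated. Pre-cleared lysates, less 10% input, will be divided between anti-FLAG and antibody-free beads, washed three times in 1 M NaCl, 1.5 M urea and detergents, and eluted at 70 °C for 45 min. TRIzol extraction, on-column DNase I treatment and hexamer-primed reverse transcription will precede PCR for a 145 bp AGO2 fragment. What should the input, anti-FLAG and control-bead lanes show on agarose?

Your input contains AGO2 mRNA whether or not BICC1 binds it. Mild fixation, heat reversal and hexamer priming should leave plenty of template for a 145 bp product, provided the input gets the same 70 °C treatment. The question is whether anything else could deliver template to the bead lanes.

Genomic DNA could, if your primers can amplify it. However, it starts at only a few copies per cell, a cytoplasmic bait gives it no particular route onto the beads, and it must survive both stringent washing and DNase I. A visible band from that source is unlikely, and a no-RT reaction would identify it.

The more relevant concern is that your two bead samples differ in more than specific binding. Only the anti-FLAG beads carry antibody and captured BICC1 complexes, so bystander RNA that sticks or is fixed to these will not be matched by the antibody-free control. Still, 0.5% formaldehyde for ten minutes is light fixation requiring close contact, and pre-clearing followed by salt, urea and detergent washes should remove most adsorbed RNA. Each pull-down receives 45% of the lysate against 10% for input, so with equal handling it would need to retain about 2% of its AGO2 mRNA to supply even a tenth of the input template. Background of roughly 0.01 to 0.1% would instead lag input by about eight to eleven cycles. That matters mainly if you keep cycling long after the input has plateaued.

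You should therefore see a clear 145 bp band in the input and no band, or at most a faint trace, in the anti-FLAG and control-bead lanes of all three cultures. Stop the PCR when the input is clear but unsaturated, since a trace appearing only at high cycle numbers would not indicate binding, even if slightly stronger with anti-FLAG.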